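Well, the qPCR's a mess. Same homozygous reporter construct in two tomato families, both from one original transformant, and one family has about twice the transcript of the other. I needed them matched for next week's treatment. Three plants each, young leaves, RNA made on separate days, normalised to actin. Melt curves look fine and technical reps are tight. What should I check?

My best bet is a sampling or preparation effect, especially if each family was extracted on its own day. Twofold is only one cycle, and tight technical replicates say nothing about the steps before the plate.

The quickest test is to resample five or six plants per family together, at the same leaf stage and time of day. Extract in mixed order, treat with DNase, reverse transcribe equal amounts with one master mix, and run one plate. I would consider the causes in this order:

- The batches may differ in RNA quality or DNA carryover. Check integrity and run controls without reverse transcriptase, since an intronless reporter amplifies from genomic DNA with the same melt peak. If the gap vanishes in the fresh preparations, carry on as planned.
- Actin may be varying. Look at the raw Cq values today to see whether actin or the reporter accounts for the shift, then add two established tomato references, such as CAC and TIP41.
- Transgene dosage may differ. A hemizygous family, or a second locus segregating from the original transformant, could give twofold. Compare the reporter with a single-copy gene by genomic qPCR, and choose plants with matching dosage.
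- One family may be partly silenced. Suspect this if the gap persists at equal dosage, particularly if the lower family varies widely between plants. In that case, favour the more uniform family.

If the difference is real, you can probably still treat next week. Sample every plant beforehand, include treated and mock plants from both families, and compare responses relative to each plant's baseline. If absolute starting levels must match, use one family for the whole comparison.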